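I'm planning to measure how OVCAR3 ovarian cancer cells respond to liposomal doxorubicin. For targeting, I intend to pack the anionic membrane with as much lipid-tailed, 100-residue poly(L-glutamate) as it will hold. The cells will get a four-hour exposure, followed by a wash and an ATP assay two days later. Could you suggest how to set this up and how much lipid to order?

Coat your liposomes with poly(L-arginine) and then untailed 100-residue poly(L-glutamate) as your starting formulation. That arrangement increases association roughly tenfold over bare liposomes, while the dense graft you propose decreases it roughly tenfold. This holds in one ovarian cancer line at minimum, and the layering gain extends to others, varying with SLC1A5 expression. Other polymers behave differently when anchored: hyaluronan increases uptake in CD44-rich liver cancer cells.

Check all three formats in your OVCAR3 cells, using dye-labelled empty liposomes because doxorubicin itself fluoresces. Incubate at 1 µg/mL lipid for 4 hours, wash and read. Use untreated cells and wells containing particles without cells to subtract background, then account for brightness differences.

A coating that equals or exceeds bare needs no extra lipid. If you must use the graft, pencil in ten times as much, and find out whether that helps by testing 3, 10 and 20 times the dose. Require a proportional signal and healthy cells.

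Otherwise, order the usual amount and run the drug curves with layered and bare liposomes side by side, since layered ones tend to stay outside and bare ones enter quickly.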